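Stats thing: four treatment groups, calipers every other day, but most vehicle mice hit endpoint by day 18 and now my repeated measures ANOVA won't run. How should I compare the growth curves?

Use a linear mixed-effects model on log tumor volume. Repeated measures ANOVA needs every mouse at every time point, whereas a mixed model uses each mouse's measurements up to its removal.

In R, with lme4 and lmerTest, fit lmer(log(volume) ~ group * day + (day | mouse)). The interaction tests whether growth rates differ, and emtrends in emmeans compares the slopes. Use Dunnett's adjustment against vehicle or Tukey's for all pairs, and report growth rates with confidence intervals.

Plot the individual mice on a log scale first, then adjust as needed:

- If the curves bend or regrow, use a natural spline for day with about three degrees of freedom, and compare with vehicle only through day 18.
- If tumors disappear, add a small constant before logging, and report complete responses separately.
- If you use Prism 8 or later, choose the mixed-effects option with Geisser-Greenhouse correction, keeping only days when all four groups have data.

For a simpler fallback, compare each mouse's area under the curve through the last day when all were alive. Either way, add Kaplan-Meier curves of time to endpoint with a log-rank test to capture later benefit.

Keep the measurement that triggered euthanasia, but don't carry it forward. Stop each plotted mean when that group starts losing mice, or the survivors will create a false plateau.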